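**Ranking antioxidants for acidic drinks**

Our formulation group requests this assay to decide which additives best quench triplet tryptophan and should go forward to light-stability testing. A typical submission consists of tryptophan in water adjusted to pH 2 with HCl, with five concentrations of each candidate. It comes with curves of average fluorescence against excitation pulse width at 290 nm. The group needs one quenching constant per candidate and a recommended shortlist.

1. **Remake every sample and blank in 40 mM HEPES.** Use 2–10 µM tryptophan and 0.477 g of HEPES per 50 mL, adding HCl to pH 2 before filling to the mark. This step matters most. With HCl alone, a fluorescence increase at 0.5–10 µs covers the triplet signal, probably because light shifts tryptophan toward a brighter protonation form. HEPES evidently hastens the reverse reaction, even well below its buffering range.

2. **Do not rank from the submitted curves.** An additive that exchanges protons could alter that increase, and the fit would misread the change as altered triplet kinetics.

3. **Test 0–40 mM HEPES at the top irradiance.** Require the increase to disappear and the last curves to overlap, since a downward slope can still be distorted.

4. **Measure at several irradiances within about 5–90 kW/cm².** Keep the duty cycle near 1% to allow recovery between pulses. Include a deoxygenated blank for its larger triplet amplitude, but hold oxygen constant within each additive series because it also quenches triplets.

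5. **Fit the irradiances together.** Include a triplet, a radical relaxing in 60–100 µs and a slower dark state, so that slow losses are not assigned to the triplet. For build-up rate b and decay rate kt, the triplet has relaxation rate b + kt and amplitude b/(b + kt).

6. **Use each sample's fluorescence lifetime, τ.** Below saturation, b equals the excitation rate times τ times the intersystem crossing rate. Borrowing the neutral 3 ns value understates crossing by up to threefold.

7. **Inspect the blank.** At neutral pH, kt is about 0.74 µs⁻¹ in air. That figure is not independently established in acid, so use your own blank as the baseline.

8. **Plot kt against additive concentration.** The slope of the linear region is the quenching constant. Shortlist the candidates with the steepest slopes.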